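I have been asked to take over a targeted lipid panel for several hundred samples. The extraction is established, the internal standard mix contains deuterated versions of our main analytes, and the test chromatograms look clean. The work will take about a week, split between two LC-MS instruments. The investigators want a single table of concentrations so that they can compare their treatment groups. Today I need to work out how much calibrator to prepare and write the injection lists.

My first thought was to calibrate each instrument once and trust the labelled standards. But that assumes a given concentration produces the same area ratio all week, and even a lipid's own co-eluting analogue cannot promise that. I would worry most about the sphingolipids. Each result gets multiplied by roughly the slope at injection divided by the slope I used, so losing a fifth of the slope takes a fifth off my answer. Clean peaks would give me no warning, and averaging several curves would merely recentre the trend.

So I need enough calibrator for a complete series on every plate, evenly spaced, plus a closing series on each instrument. That is the decision that matters most. I will also shuffle treatment groups across the lists and scatter about six pooled quality controls through each plate, never going more than 20–30 samples without one.

For processing, I will fit area ratio R against concentration C as R = a + bC, with 1/C weights, one series at a time. Since this is discovery work, I can accept r² above 0.99 with at least six standards within 25% of nominal. A regulated assay would demand more.

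Every sample and control then takes the accepted curve closest in injection time, always from its own instrument. If I make standards in 2% albumin, C = (R − a)/b. If I spike plasma, the intercept contains native lipid, so I will confirm that blanks are negligible and use C = R/b.

How will I know it worked? For each class, I will plot slopes and control concentrations over time, then calculate the controls' coefficient of variation under both single-curve and nearest-curve calibration. I want 25% or less after correction, with no trend and no jumps where curves change over. Any early-versus-late difference lacking that support gets remeasured in interleaved replicates next to a new curve.

I cannot predict which way the slopes will move, and some classes may hold still. I will pool curves only where slopes and controls both show that.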